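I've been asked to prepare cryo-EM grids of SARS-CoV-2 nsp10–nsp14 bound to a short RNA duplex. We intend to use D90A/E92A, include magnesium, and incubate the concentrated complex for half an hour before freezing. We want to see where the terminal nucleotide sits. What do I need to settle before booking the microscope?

I need that nucleotide to survive until freezing, and the mutation alone doesn't guarantee it. With nsp10, this mutant slowly raises the fluorescence of 2-aminopurine RNA in at least one lab's hands. Other groups see no cleavage on gels or by FRET, even with plenty of enzyme. I can't tell which describes our stock, and slow trimming could matter at grid concentrations.

I'll put the reporter at the penultimate 3′ position and compare buffer, nsp10 alone, mutant alone, mutant plus nsp10, and wild type plus nsp10. The subunits must be purified separately, and I'll watch long after wild type finishes.

If a lone subunit rivals the mutant mixture, I'll suspect RNase and repurify. If the signal takes both, residual catalysis is likely, but a little wild type would also need nsp10. I'd then retest a new batch made on equipment that has never seen wild type.

Because substrate and concentration matter, I'll also run our actual assembly on a denaturing gel after the full incubation. I'll book the microscope once that RNA matches the protein-free lane.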